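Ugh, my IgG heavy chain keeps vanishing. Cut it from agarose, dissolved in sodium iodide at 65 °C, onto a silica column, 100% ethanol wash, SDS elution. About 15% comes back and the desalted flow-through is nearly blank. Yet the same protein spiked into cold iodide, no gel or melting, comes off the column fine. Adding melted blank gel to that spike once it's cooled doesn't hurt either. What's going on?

Heating in iodide without a reductant is the likeliest culprit. Your spikes clear cold iodide and dissolved agarose, but neither was heated. Heavy chain probably binds and then won't elute, possibly because oxidation during the melt crosslinks it.

1. Add fresh β-mercaptoethanol or DTT to about 1% before heating, and heat only until the gel dissolves. Adding it only at elution isn't enough. Use fresh, colourless iodide, since yellow solutions contain protein-damaging iodine.
2. To confirm, compare a cold spike with spikes heated with and without reductant, cooling before loading. If only the one heated without reductant disappears, that's your cause. If all recover, suspect changes during electrophoresis or incomplete release from the slice.
3. Boil the used membrane and rinse the melting tube with hot reducing sample buffer containing 2% SDS. Run both to locate the missing protein.

If recovery stays poor, try finely diced low-melting agarose dissolved at 37 to 45 °C. Failing that, or if you need disulfides intact, skip the silica and electroelute in Tris-glycine with 0.1% SDS.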